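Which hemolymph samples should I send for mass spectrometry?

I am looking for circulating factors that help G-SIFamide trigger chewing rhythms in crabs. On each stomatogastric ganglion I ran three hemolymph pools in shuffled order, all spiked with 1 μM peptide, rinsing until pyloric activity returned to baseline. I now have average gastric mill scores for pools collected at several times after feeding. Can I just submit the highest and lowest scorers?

Best answer: Rebuild your ranking first. G-SIFamide in hemolymph blunts subsequent gastric mill responses for hours, even when pyloric activity looks normal. Your lowest scorer may simply have been tested late most often.

Keep only each ganglion's first pool. Score the fraction of segments showing inferior cardiac bursts of a second or more with pyloric interruptions, without requiring lateral and dorsal gastric alternation. Replicate each pool on fresh, randomly assigned ganglia, one exposure apiece. Choose samples for spectrometry only when their differences stand out from variation between ganglia.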